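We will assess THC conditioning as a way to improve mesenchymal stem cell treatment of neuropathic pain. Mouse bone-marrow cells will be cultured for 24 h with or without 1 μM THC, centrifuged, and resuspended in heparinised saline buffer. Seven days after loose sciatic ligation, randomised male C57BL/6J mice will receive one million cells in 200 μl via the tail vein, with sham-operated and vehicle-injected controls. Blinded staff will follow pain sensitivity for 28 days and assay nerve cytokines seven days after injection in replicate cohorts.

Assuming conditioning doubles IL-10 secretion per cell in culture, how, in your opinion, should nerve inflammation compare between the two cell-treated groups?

Let's imagine the conditioned group looks better, the controls all behave, and we still draw the wrong conclusion. Which step could they have missed?

One candidate is delivery. We inject equal numbers, but THC might change adhesion or survival, so more cells could reach the nerve and pass for more potent cells. However, most mesenchymal cells given by tail vein lodge in the lungs and are cleared within days, and very few reach a peripheral nerve. Their benefit is thought to come largely from secreted factors and from reprogramming host monocytes and macrophages. For homing to explain the result, that tiny local fraction would have to drive the effect and also change substantially with conditioning, and we have no reason to expect both. Even then, conditioning would have improved the treatment, and only our explanation would be wrong.

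The other is THC travelling with the cells, since it is lipophilic and our vehicle control contains none. Suppose, roughly, we use 10 ml of medium per million cells. That holds about 3 μg of THC, so even complete carryover gives about 0.1 mg/kg, and discarding the medium leaves us with less. A single dose that small is very unlikely to alter nerve cytokines a week later.

So we should expect less nerve inflammation with conditioned cells than with unconditioned cells, with lower TNF-α, IL-1β and IL-6 at seven days after injection, and both groups probably below the injured vehicle controls. We shouldn't expect a twofold difference, because the extra secretion may fade once THC is gone and the host response needn't be proportional. The design tests that comparison fairly, although crediting IL-10 specifically would take a neutralisation or knockdown experiment.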